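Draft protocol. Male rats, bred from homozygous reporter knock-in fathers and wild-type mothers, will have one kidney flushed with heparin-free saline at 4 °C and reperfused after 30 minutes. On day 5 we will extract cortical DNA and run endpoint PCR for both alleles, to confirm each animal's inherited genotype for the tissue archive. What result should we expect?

Comments. Heparin carryover is the familiar threat to PCR, but your flush contains none.

The washout does put an artificial medium around cells whose pumps are failing, which can harm them, probably through swelling. Cold saline can thus injure a rat kidney more lastingly than brief warm clamping. Labs disagree, so anyone measuring injury should check this against unflushed controls.

To mislead you, however, the damage would have to change what you measure. These kidneys may well be necrotic in places, but their surviving cells carry the alleles they inherited. Expect every rat to be heterozygous, and proceed as usual:

1. Flush and collect as drafted.
2. Run the PCR with your standard known-genotype and no-template controls.
3. Record animals showing both bands as heterozygous.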